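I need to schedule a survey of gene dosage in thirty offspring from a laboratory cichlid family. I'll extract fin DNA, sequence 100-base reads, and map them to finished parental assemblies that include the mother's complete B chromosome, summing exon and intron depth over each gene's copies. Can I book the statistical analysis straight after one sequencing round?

I'll be measuring totals through a matching step, and those run low when some versions fail to match. Lignin staining can similarly understate what an anther contains, probably because the polymer's makeup changes.

With a reference lacking the B, reads from divergent introns can be lost, making complete duplicates resemble retrocopies. I would then need time for long reads, plus splice-aware alignment to avoid missing real retrocopies.

But that loss requires sequence with no close counterpart in the reference. Mine contains the very B that these fish inherit, so its introns have somewhere to map however far they have diverged. I'll book one short-read round and the analysis directly afterwards.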